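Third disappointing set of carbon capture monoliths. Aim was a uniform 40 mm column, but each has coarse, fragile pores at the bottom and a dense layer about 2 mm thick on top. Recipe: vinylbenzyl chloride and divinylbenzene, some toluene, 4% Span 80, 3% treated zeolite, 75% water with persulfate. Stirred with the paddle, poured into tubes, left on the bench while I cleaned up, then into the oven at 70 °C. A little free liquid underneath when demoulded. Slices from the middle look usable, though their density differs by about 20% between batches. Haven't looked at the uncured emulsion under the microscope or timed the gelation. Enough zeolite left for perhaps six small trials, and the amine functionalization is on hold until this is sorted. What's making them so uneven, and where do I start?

Your emulsion is most likely separating before it gels. Water droplets sink and merge, giving the coarse base and free liquid, while displaced monomer rises and cures into the dense cap. At 75% water the droplets still have room to settle, and variable bench time could explain the density differences. Start with a stiffer emulsion and cure it immediately.

The next suspect is zeolite adsorbing Span 80 or being wetted by water, which calls for more surfactant or better surface treatment. Slow gelation would compound either problem, as tubes warm slowly in an oven.

Use trial one to distinguish these. Split the usual mix among three vials, putting one straight into a 70 °C water bath, curing another after 30 minutes on the bench and leaving the third unheated. Tilt periodically to time gelation, and examine the unheated sample under the microscope at 0 and 30 minutes. An oil layer with unchanged droplets means settling, growing droplets mean coalescence, and separation only when hot means heat is destabilizing it. Run a zeolite-free control too, since better stability there implicates the powder.

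For trial two, go to 80% water, added dropwise, and stir for another five to ten minutes at a fixed, higher speed. For trial three, also raise Span 80 to about 10% of the organic phase, or towards 20% if your 4% was based on the whole emulsion, adding it after dispersing the zeolite. If droplets still grow, try 1% calcium chloride in the water for trial four, bearing in mind that calcium can exchange into the zeolite. If heat is the trigger, try persulfate with TMEDA near room temperature, testing without zeolite first because the amine also reacts with benzyl chloride groups.

If the control implicates the powder, trial four could instead hold back the original 4% Span 80, diluted in monomer, until just before the last third of the water, so the particles can anchor first. This doesn't work in every system and needs the zeolite to hold the early water alone, so check it against trial one.

Save two trials to repeat the best recipe at full size, comparing top, middle and bottom densities. Meanwhile, your existing middle slices will do for working out the amination.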